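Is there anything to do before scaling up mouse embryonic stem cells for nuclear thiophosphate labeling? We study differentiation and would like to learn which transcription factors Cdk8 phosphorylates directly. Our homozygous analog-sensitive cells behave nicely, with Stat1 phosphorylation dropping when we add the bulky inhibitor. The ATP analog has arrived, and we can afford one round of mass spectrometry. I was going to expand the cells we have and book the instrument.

Most people take the validated knock-in straight to labeling, which assumes that a kinase you can inhibit will also deposit plenty of thiophosphate. It may not, and you could spend your budget on a sparse list lacking even known targets.

I would put a tagged, analog-sensitive Cdk8 expression construct into those same cells. Blot to establish that kinase levels rose, and make sure cyclin C comes down with the tag.

Then do a cheap test on four nuclear preparations. Give analog to wild-type, knock-in and construct-bearing nuclei, and give normal ATP to a second construct-bearing sample. After p-nitrobenzyl mesylate alkylation, probe for thiophosphate ester. You want a distinct boost in specific signal from the construct. This approach has little testing across kinases or species, so see that boost before paying. A knock-in that labels strongly and recovers known substrates by itself needs no help.

Submit at least duplicates plus both negatives, keeping only reproducible sites absent from the negatives. Overexpression can mislead, so follow up with inhibition at endogenous levels, remembering that Cdk19 may hide a response unless it is blocked too.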